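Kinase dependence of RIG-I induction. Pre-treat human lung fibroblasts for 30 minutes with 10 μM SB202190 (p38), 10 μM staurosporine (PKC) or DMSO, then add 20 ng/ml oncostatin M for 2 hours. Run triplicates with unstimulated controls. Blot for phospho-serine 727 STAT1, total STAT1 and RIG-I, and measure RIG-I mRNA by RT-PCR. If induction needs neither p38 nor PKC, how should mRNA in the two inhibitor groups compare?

The two groups should differ even if neither p38 nor PKC is needed. With SB202190, RIG-I mRNA should rise about as much as it does with DMSO. With 10 μM staurosporine, induction will probably be largely or completely lost.

The reason is that staurosporine is not selective for PKC. It occupies the ATP site of a great many kinases, often at nanomolar concentrations, and 10 μM is roughly a hundred to a thousand times what many of them require. Its targets include the JAKs, which the oncostatin M receptor uses to phosphorylate STATs on tyrosine. A 30 minute pretreatment should therefore stop the signal at the receptor, whatever PKC contributes. This dose can also inhibit kinases needed for transcription and begin to trigger apoptosis, so the cells may be rounding or detaching by the 2.5 hour harvest. The DMSO and unstimulated controls cannot separate these effects from PKC inhibition.

The planned blots will not resolve this either. Phospho-serine 727 STAT1 will probably fall with staurosporine, but several sensitive kinases can modify that site. Total STAT1 should change little over this period, and RIG-I protein may barely have risen by 2 hours even in the DMSO group.

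To test PKC, replace staurosporine with a more selective inhibitor, such as bisindolylmaleimide I or Gö 6983 at around 1 μM, and confirm that it blocks a phorbol ester response. Add a phospho-tyrosine 701 STAT1 blot at about 15 to 30 minutes to show that receptor signalling remains intact, and compare each stimulated group with its own inhibitor-only control. If neither kinase is required, both inhibitor groups should then show induction similar to DMSO. As the experiment stands, loss of induction with staurosporine would not be evidence of PKC dependence.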